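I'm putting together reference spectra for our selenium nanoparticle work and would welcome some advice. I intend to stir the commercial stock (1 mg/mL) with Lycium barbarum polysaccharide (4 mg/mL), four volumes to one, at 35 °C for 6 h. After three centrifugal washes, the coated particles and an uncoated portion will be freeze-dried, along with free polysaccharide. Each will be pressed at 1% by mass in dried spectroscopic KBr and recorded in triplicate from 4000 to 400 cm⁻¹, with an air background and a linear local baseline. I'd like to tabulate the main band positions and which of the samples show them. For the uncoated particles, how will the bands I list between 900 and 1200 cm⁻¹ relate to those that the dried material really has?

KBr is transparent throughout this region, so a dilute pellet shows the sample's own absorptions. An air background leaves pellet moisture uncorrected, but that absorbs near 3400 and 1640 cm⁻¹, outside your window. Scattering mostly adds a smooth slope, which a local baseline removes without appreciably moving peaks.

The bands you list between 900 and 1200 cm⁻¹ should therefore match those the dried material really has, to within a few wavenumbers. Selenium–selenium vibrations lie below 400 cm⁻¹, so any bands here will come from other constituents, such as the supplier's stabiliser, and belong in your table. If the particles are truly bare, expect the region to be nearly featureless.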